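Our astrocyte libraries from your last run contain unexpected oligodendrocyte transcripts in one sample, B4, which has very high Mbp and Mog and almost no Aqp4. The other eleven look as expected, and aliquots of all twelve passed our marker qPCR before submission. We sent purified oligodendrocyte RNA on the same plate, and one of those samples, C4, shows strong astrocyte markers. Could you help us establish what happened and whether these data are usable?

The most likely explanation is that B4 and C4 were swapped. They are adjacent wells with reciprocal marker profiles, and B4's near absence of Aqp4 argues against simple contamination. Your qPCR suggests the exchange happened after the aliquots were taken, during plating, library preparation or index assignment.

We would first compare your plate map with our transfer records and index sheet. A sample sheet error only needs corrected demultiplexing. A physical swap may leave no record, although comparing your submitted concentrations with our intake readings can reveal one.

Next, we would check that B4 clusters with the oligodendrocytes and C4 with the astrocytes, using Aqp4, Slc1a3, Aldh1l1, Mbp, Mog and Plp1. Intermediate profiles would suggest mixing. Where the animals differ, Xist and Y-linked genes, genotype or expressed variants can confirm individual identity. Please send us your plate map and those animal details, and keep any remaining RNA. Repeating the qPCR on that and any plate leftovers could locate the error.

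The data are probably usable. If records or identity markers confirm a clean swap, relabel both, document it and check that your conclusions hold without them. If they are mixed or identity remains uncertain, exclude both or remake them from retained RNA. The other eleven astrocyte libraries should be fine to analyse meanwhile.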